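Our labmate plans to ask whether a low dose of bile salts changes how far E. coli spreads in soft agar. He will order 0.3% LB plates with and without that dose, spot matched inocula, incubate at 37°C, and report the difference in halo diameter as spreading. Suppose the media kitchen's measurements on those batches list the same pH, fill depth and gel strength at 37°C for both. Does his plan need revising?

It does not. Comparisons at equal agar concentration become misleading when bile softens the medium, as it can even at 0.1%, because the bacteria then face different gels. Here the kitchen's measurements show equal strength at his dose and incubation temperature. Extra agar would only introduce a mismatch. His stated outcome is spreading, which halo diameter measures directly. He should use the 0.3% plates as supplied, read both sets after the same incubation time, and report the difference as planned.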